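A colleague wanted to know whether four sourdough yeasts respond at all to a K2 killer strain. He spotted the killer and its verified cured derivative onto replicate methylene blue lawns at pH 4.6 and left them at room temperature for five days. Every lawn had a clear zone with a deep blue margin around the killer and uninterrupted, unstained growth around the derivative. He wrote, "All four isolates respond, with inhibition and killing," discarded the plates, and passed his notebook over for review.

His conclusion stands, and stopping at day five was reasonable.

Routine scoring becomes misleading when a lawn shows no clearing or staining and is then declared unresponsive. Those readouts, like colony counts, detect only inhibition or death. They can miss a late, white, raised halo in which cells elongate while remaining alive. An apparent negative therefore needs further incubation and a look at cell shape before it can be recorded as no response.

There are no negatives in this notebook. Each isolate shows inhibition through its clear zone and death through its blue margin. The cured derivative caused neither, which ties the effect to the toxin-encoding satellite. A shape change might accompany the killing, but finding one could not alter the answer to his question, because all four isolates are already responders.

He should report the result as planned, giving the pH, temperature and reading day and noting that morphology was not assessed. The entry can be signed off without repeating the plates.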